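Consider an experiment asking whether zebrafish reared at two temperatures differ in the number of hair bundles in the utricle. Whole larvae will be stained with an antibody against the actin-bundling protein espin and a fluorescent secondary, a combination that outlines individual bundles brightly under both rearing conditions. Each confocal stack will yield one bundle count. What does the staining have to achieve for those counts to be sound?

We can work this out from how the image forms. Brightness at any point is background plus the signal from bound antibody. A structure is seen when that signal clears the detection limit, and all pools below the limit look equally blank.

It follows that a loss is visible only where the reference sample starts above the limit. Cell-body Cdh23 in larval zebrafish hair cells fails this condition with a conjugated secondary. Comparing that pool between genotypes therefore requires biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide.

It also follows that detection need only reach the faintest compartment entering the measurement. Here the measurement is a count of bundles, and those are bright in both groups. If some espin went unseen in cell bodies, it would neither add a bundle nor remove one.

The existing stain thus meets the requirement. Process both groups alike, image the full depth of each utricle, count each bundle once and compare counts per larva, using the ordinary fluorescent secondary as planned.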